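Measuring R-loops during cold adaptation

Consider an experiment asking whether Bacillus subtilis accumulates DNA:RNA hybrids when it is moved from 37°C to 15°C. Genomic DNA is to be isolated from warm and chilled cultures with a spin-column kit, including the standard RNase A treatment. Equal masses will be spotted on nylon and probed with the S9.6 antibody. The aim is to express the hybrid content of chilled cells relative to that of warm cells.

A simple ratio of spot intensities could report a change in leftover RNA as a change in R-loops, because S9.6 recognizes double-stranded RNA as well as hybrids. Such background is established in E. coli K12 DNA prepared with half the usual RNase A, and double-stranded RNA also interferes with S9.6 mapping in yeast. Its extent in Bacillus given a full dose cannot be assumed, so the design must allow for it.

One recommended protocol, whose merits relative to others are unmeasured, treats duplicate 300 ng samples with 2 U of RNase III each, in that enzyme's buffer. One duplicate also gets 0.8 μg of RNase HI. Three hours at 37°C are followed by phenol/chloroform extraction, ethanol precipitation and equal loading on a single membrane. Only the difference between duplicates counts as hybrid.

RNase III may be dropped if a pilot comparing mock, RNase H and double digests shows that RNase H alone blanks every sample, while erasing a known hybrid and sparing double-stranded RNA. Otherwise, digest both cultures' DNA with RNase III and calculate the ratio from the RNase H-sensitive signals.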